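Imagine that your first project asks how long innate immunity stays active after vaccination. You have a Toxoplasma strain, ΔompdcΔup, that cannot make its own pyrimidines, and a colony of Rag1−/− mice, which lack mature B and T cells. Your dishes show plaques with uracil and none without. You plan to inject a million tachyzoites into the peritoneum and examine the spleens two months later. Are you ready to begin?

You aren't, because a mouse is not a uracil-free dish. This strain begins dividing at around one micromolar, whereas cps1-1, which these mice reportedly tolerate, needs around thirty. Expect your animals to die in two to three weeks, with no reversion required.

So ask how little uracil is enough, and test both strains together. Filter fresh parasites and wash them twice. Infect fibroblasts without uracil at one parasite per ten cells, and rinse after an hour. Set up duplicates at zero and at every doubling from 0.25 to 512 micromolar. Thirty-two hours later, count the occupants of fifty random vacuoles per culture. Do this three times and plot the averages. If your curve lifts off far earlier than the reference, choose the stricter strain.

The evidence here is limited, and feeding on host uracil remains an inference. Check your actual dose for at least four weeks, with wild-type controls and humane endpoints. Follow burden through day twelve, retest recovered parasites for auxotrophy, and measure cytokines, because low burden alone does not guarantee survival.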